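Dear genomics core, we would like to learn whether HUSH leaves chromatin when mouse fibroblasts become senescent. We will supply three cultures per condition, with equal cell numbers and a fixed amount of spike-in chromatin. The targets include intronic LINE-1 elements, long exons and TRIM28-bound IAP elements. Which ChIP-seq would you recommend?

Thank you for the details. Most people would worry that normalisation could conceal a global loss, but your spike-in covers that.

My concern is choosing one component to speak for an assembly. An identifier shared with something else adds the two together, especially when a new state changes their proportions. In sex-reversing mouse gonads, for instance, the staining rule for ovarian granulosa cells also captures an expanded, separate population and inflates the count.

For you, the risky identifier would be MPP8, which also binds without HUSH. At TRIM28-bound LTR elements in embryonic stem cells, WDR82 knockout increases MPP8 while HUSH drops. I can't say that senescence does this, but if so, your IAP elements would seem to retain a complex they had lost.

Please order both TASOR and MPP8 ChIP-seq for growing and senescent cells. TASOR defines HUSH, but its antibodies are troublesome, so tag the endogenous gene before inducing senescence. We will group MPP8 changes by TRIM28 occupancy, keep IAP and LINE-1 separate, and call HUSH loss from TASOR.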